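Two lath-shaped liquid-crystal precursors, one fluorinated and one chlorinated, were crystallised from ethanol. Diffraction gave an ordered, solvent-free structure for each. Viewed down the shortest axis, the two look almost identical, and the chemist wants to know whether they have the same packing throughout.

Require two things together: an XPac 3-D construct that omits no molecule, and a full Mercury overlay of 20 to 30 molecules reaching beyond one double layer.

The reasoning starts from periodicity. Alternate molecules in a crystal themselves repeat in three dimensions, so XPac can find a 3-D match while half the packing differs. A cluster overlay reveals those intervening molecules. Yet laths crowd side by side, so Mercury's default 15 may occupy a single double layer and miss different stacking. Hence the cluster must grow, and both tests must pass.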